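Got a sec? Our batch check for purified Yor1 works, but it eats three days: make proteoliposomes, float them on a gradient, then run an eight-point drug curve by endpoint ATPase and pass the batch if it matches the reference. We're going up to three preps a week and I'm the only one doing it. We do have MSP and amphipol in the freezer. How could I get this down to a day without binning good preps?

I'd drop the gradient, reconstitute quickly with Bio-Beads for three to four hours, and assay that afternoon. Run no drug, a half-maximal dose, a maximal dose and vanadate in triplicate. Keeping the same lipids gives your reference the best chance of holding, whereas MSP or amphipol can shift the drug response and fail good preps.

Judge mainly on fold response, with a loose floor for vanadate-sensitive activity, since unincorporated protein now stays in. Run both methods on three or four preps and a deliberately heat-damaged sample to set limits. After that, send anything borderline or failing through the full check before binning it.

Freeze single-use liposomes, drug dilutions and aliquots of a good prep as your control, and you can test all three weekly preps on one plate.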